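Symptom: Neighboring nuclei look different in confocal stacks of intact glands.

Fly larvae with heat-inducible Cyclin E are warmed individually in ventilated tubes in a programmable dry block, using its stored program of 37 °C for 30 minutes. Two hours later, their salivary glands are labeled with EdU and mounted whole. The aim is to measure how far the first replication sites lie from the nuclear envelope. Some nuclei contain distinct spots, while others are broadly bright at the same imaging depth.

Reprogram the block so that the larvae experience 35 °C for 30 minutes, and verify this with a probe inside a moist tube. Whatever supplies the heat, 37 °C postpones S phase and disperses its onset, most likely because transcription resumes sooner in some cells than in others. Broadly bright nuclei may simply be further along, so their distances would not describe the first sites. Two degrees lower, the spread in onset shrinks to approximately 20 minutes.

Load only larvae approaching pupation, when natural endocycles are mostly over. Shorten the wait to 70–90 minutes at room temperature, then dissect, apply 4 µM EdU in PBS for 7–10 minutes, and fix promptly.

Treat these times as a starting point, since the evidence is qualitative and a block may warm larvae differently from a bath. Prepare squashes at 60, 70, 80, 90 and 100 minutes, including unheated siblings at the same stage. Adopt the first interval that gives nearly all nuclei an early pattern of labeled open regions and unlabeled dense bands.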